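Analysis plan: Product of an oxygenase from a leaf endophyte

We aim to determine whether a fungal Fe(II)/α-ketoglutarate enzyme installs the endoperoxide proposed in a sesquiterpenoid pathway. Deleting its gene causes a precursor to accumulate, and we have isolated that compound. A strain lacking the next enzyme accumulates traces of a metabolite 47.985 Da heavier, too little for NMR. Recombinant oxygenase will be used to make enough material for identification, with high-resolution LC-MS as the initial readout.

The primary assay will receive no iron beyond that retained during chelator-free purification. The customary supplement could rearrange an endoperoxide into an isomer that accurate mass cannot distinguish.

Reactions will contain 10 µM enzyme, 250 µM precursor, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 50 mM Tris-HCl at pH 7.5. Separate comparators will add 100 µM FeSO₄, add 1 mM EDTA or omit α-ketoglutarate. We will sample after 20, 60 and 150 minutes at 30 °C and quench without acid.

Our deciding measurement will be retention time at +47.985 Da against the blocked strain's metabolite, and we will also inspect +31.990 Da. An equal-mass replacement peak in the iron comparator will be flagged as a suspected artifact. Inactive protein will be iron-loaded and desalted. Preparative reactions will receive routine iron only if it leaves the products unchanged.

Because precedent is slight, we will test rearrangement directly by exposing isolated product to Fe(II) and ascorbate without enzyme. NMR will be supported by hydrogenolysis over palladium on carbon, with a 2.016 Da gain expected and a complex mixture considered inconclusive.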